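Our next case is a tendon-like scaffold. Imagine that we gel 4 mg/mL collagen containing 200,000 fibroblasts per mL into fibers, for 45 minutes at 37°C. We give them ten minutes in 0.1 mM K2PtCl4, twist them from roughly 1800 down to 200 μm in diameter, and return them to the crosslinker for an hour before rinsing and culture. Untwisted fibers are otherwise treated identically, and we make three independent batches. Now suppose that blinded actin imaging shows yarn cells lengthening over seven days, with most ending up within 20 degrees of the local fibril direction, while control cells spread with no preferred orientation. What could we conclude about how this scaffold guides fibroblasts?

My first thought is whether the cells survive the processing. Going from 1800 to 200 μm reduces the cross-section about 80-fold, which at constant length would take the collagen to roughly 300 mg/mL. That is a dense, tendon-like matrix, but most of the lost volume is water leaving between fibrils, and the yarn is still many cell diameters wide. Shear and 70 minutes in platinum salt could injure some cells. To overturn the result, though, the aligned objects would have to be mostly dead, and dead cells do not progressively lengthen for a week. The controls also spread after the same chemical exposure. Some loss is possible, but the imaged population is evidently active.

Next I wonder whether twisting simply stretched the cells into line. It could give them an initial bias, but a one-off deformation would not explain continued elongation over seven days. Random orientations in a plane would put only about 22% of cells within 20 degrees of the fibrils, so a majority is a substantial effect.

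I also notice that twisting changes density, stiffness and diameter along with fibril direction. A narrow cylinder could favor alignment along its axis, although 200 μm is fairly weak confinement for a fibroblast. Cells following the local fibrils, particularly where these run obliquely to the axis, are better explained by the matrix. The other changes may contribute, but they are part of the scaffold being tested.

I would conclude that the twisted scaffold supports fibroblast elongation and orients the cells along its local fibrils, whereas identically treated untwisted gel does not. Contact guidance is the likeliest explanation, though this comparison does not separate it from the accompanying mechanical cues. The overall survival fraction, tendon differentiation and load-bearing performance would each need their own measurements.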